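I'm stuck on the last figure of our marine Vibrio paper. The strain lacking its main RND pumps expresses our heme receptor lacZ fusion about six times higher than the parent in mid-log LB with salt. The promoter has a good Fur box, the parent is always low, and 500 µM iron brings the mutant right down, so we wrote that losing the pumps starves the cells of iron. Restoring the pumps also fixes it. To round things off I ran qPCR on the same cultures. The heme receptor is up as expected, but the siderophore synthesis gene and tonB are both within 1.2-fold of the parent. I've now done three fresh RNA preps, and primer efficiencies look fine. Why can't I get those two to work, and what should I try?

Your qPCR is probably working, and it's telling you that the mutant isn't generally iron starved. Starvation should raise the siderophore gene and usually tonB too.

The likeliest cause is the Cpx envelope stress response. In V. cholerae, losing RND efflux activates Cpx, apparently through retained siderophore, and CpxR induces the heme receptor gene hutA despite its Fur control. Your controls fit that too. Restoring the pumps removes the stress, and 500 µM iron both represses through Fur and quiets Cpx, probably by stopping siderophore synthesis.

Your species may be wired differently, so test it.

1. Measure cpxP in your existing cDNA. It should be up in the mutant.
2. Delete cpxR in both strains and repeat the fusion assay and qPCR. If the sixfold difference disappears, attribute it to Cpx.
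3. Treat all four strains with 130 µM dipyridyl for an hour in mid-log, with and without equimolar iron. Measure all three transcripts plus RyhB, checking that your tonB is the iron-regulated one, as vibrios have several. If chelator induces them, your assays work. Chelation can itself activate Cpx, hence the deletions.

If the increase survives without CpxR, consider another regulator, such as the LysR type found beside some Vibrio heme receptor genes, and test whether pump loss still induces in a fur deletion. Mild limitation that only this promoter reports is also possible, so see whether 50 µM dipyridyl raises only the receptor in the cpxR deletion.

For the paper, keep the flat results and drop the starvation claim. Write that pump loss increases heme receptor expression, which remains iron repressible, with no evidence of general iron limitation in this medium. Name Cpx as a candidate until you've tested the deletion.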